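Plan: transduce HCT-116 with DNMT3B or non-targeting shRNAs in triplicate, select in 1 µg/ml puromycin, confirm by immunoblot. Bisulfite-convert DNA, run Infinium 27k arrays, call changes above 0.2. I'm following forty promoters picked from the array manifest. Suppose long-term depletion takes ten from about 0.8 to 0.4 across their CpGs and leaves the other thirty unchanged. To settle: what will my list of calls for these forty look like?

My first thought is coverage, since the 27k array reads only about two CpGs per promoter. But these forty come from its manifest, and the ten change across their CpGs, so the probes sit on changed sites. Whatever it misses elsewhere cannot alter this list.

Next I wonder what the handling does. The virus and shRNA can stress cells, while puromycin blocks translation and selects a subset of them. Yet both arms receive these treatments, and none directly alters methylcytosine. To create a false call, selection would have to shift a promoter by 0.2 in one arm, which is unlikely in pooled cultures and excluded by the thirty being unchanged.

Bisulfite also fragments DNA, and incomplete conversion makes unmethylated cytosine look methylated. Could that, together with array background, hide the drop? It would have to halve a difference of 0.4. A conversion failure of a percent or two barely touches it, and ordinary signal compression might leave roughly 0.3 to 0.4. Replicate noise, typically a few hundredths, is also well below the threshold.

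I therefore expect the ten promoters to be called hypomethylated, with beta decreases near 0.4 or slightly less, and the other thirty to go uncalled.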